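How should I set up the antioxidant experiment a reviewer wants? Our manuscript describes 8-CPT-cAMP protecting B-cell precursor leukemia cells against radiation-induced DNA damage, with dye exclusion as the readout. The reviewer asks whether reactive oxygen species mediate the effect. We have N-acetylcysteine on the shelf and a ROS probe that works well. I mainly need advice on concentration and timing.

Order ascorbate for this. N-acetylcysteine (NAC) becomes lethal to these cells in the presence of 8-CPT-cAMP, even though either compound alone looks harmless. The resulting apoptosis needs no irradiation and seems unrelated to scavenging, so you could send the reviewer a false claim of ROS dependence. There is no established lower NAC dose that avoids it.

Your most important control is scavenger plus agonist in unirradiated cells, alongside vehicle and each compound separately. Clear excess death in that tube means the scavenger must be replaced, and no baseline correction will do instead.

For timing, give 100 μM ascorbate for one hour, then 100 μM 8-CPT-cAMP for 45 minutes before irradiating. Keep an unirradiated copy of all four conditions. Measure ROS at two hours to make sure ascorbate works against your treatment, and measure viability at 24 hours.

Express killing as 1 − (irradiated viability / matched unirradiated viability). If the agonist still lowers it just as much despite reduced ROS, that argues against mediation. If protection weakens along with ROS, confirm the finding with another compatible scavenger.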